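A response that can be driven fully by part of a system says little about the rest. In drug-treated prostate cancer cells, knocking down the androgen receptor delays the gathering of RNA and protein into stress granules. The customary harsh stress conceals this, probably by overriding the receptor's contribution. Mild stress and early sampling reveal it.

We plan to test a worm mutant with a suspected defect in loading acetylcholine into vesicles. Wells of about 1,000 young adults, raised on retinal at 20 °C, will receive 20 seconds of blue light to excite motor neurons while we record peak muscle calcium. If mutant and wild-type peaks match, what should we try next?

Here too, one downstream response must vouch for its supply, and it may stay full as that supply dwindles. Release corresponds to the receptor's contribution and the peak to granules under harsh stress. Matching peaks could wrongly clear the mutant, probably because its muscle has become more excitable.

The remedy differs, however, for what works in worms is a longer stimulus. Even severe loading defects can spare the peak and appear as earlier fatigue. Illuminate for about 120 seconds, subtract the blue-light offset, and divide each trace by its own peak. Across at least three independent replicates, look for the mutant falling below wild type after roughly 20–25 seconds.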